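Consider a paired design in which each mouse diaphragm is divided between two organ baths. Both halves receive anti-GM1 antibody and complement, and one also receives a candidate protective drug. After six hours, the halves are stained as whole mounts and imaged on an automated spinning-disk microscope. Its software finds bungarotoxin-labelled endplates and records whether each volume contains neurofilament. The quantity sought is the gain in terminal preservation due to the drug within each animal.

Start from the states a terminal can occupy. Let N terminals retain continuous branches, F contain disconnected neurofilament, and A have lost it, giving a total T = N + F + A.

Staining requires only that the protein be present. The software therefore reports approximately 100(N + F)/T, whereas structural preservation is 100N/T. The excess, 100F/T, is greatest in tissue with the most fragmentation. If the drug keeps terminals in N that would otherwise enter F, their sum stays constant and the benefit is invisible. Pairing cannot cancel this error, because it differs between the halves.

It follows that N must be separated from F by shape. Sample at least 100 endplates per half using bungarotoxin only. Have a blinded observer assign the three states through the full volume, against reference images fixed beforehand. Calculate 100N/T for each half and analyse the treated-minus-untreated differences across mice, reporting F and A alongside.

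The two measures converge when F is negligible. Evidence for persistent fragments is narrow, so check injured and uninjured pilot whole mounts first.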